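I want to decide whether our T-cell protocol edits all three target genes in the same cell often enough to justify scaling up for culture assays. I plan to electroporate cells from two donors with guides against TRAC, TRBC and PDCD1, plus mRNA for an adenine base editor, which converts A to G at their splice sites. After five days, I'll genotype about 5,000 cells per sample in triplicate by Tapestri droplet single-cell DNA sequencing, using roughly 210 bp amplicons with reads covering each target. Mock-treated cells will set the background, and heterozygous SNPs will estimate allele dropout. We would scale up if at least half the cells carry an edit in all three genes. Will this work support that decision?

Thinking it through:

The decision rests on a fraction of individual cells, so I need to know whether that fraction could be pushed across 50% by the measurement itself. Two cells sharing a droplet could pool their edits and look like one triple-edited cell. But a false triple requires two incompletely edited cells that complement each other. If doublets made up 5 to 8% of droplets, only a subset would qualify, adding perhaps a point or two. Sequencing errors should add even less, since they must produce a convincing A-to-G call at a particular base, and the mock cells measure that rate.

Allele dropout pulls the other way. A cell edited on both alleles still shows an edit when one is lost, so mainly single-allele edits are vulnerable. If a given allele drops out 5% of the time, even a cell with just one edited allele at every target is recognized with probability 0.95 cubed, or about 86%. Efficient editing makes many cells biallelic, shrinking that loss, and the heterozygous SNPs let its size be estimated.

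Could the amplicons miss the editing products altogether? That would concern me with a nuclease, because double-strand breaks can cause large deletions and translocations that remove or separate primer sites. An adenine base editor nicks one strand and overwhelmingly makes substitutions, so edited and unedited alleles should amplify alike, and the reads cover each target. By day five, the mRNA and editor should also be largely gone, leaving essentially settled genotypes.

That leaves sampling. With 5,000 cells, the standard error near 50% is about 0.7 percentage points. Two donors cannot describe the whole donor population, but with triplicates they are reasonable for a decision about scaling up culture assays.

I am fairly confident that this work will support the decision. It directly measures whether edits occur together in the same cell, and the likely errors are small or covered by the controls. Go ahead as planned.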